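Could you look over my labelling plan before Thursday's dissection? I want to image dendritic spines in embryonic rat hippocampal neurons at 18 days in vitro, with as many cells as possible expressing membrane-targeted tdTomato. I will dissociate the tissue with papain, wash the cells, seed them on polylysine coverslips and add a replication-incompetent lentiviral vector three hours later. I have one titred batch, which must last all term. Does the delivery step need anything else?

Your plan can go ahead with vector alone. Access becomes a concern when vector is added to established cultures, whose neurons have had days to build a hyaluronan-rich matrix that appears to hinder the particles. That is when including hyaluronidase at 10–30 U/mL helps. Your vector goes on three hours after plating, when the cells have just been digested and washed and have yet to build that matrix. Their age at imaging has no bearing on entry.

Use the first preparation to try a few vector doses in sister wells, keeping one well untransduced. For each dose, the volume in millilitres is the cell number times the desired multiplicity of infection, divided by the titre in transducing units per millilitre. Add the vector, rock gently, and follow your normal feeding schedule. Skip Polybrene, which is toxic to neurons.

After a week or more, stain spare coverslips for NeuN and count the fraction of those cells expressing tdTomato. Adopt the lowest dose that gives sufficient coverage and healthy dendrites, which will also conserve your batch.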